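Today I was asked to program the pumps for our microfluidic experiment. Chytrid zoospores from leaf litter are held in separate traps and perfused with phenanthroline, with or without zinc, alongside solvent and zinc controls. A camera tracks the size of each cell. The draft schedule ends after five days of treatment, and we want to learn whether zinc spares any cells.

I cannot call a cell dead just because its outline stays small. Zinc might keep it viable while the chelator still blocks enlargement, and this schedule would miss that entirely. I will record sizes on day 5, switch all inlets to unsupplemented medium at the same flow rate, and follow the traps through day 9. At both times I will subtract the fraction developing in chelator-only channels from the fraction in channels that also received zinc. If zinc pulls ahead only after the switch, it protected their capacity to restart.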